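Having verified that a carbon coating is complete, a surface chemist naturally assumes that droplets deposited on it rest on carbon. Yet a large dose of ionic liquid can shove the thin coating aside. The droplets then report on the exposed support.

Cell biologists make a similar assumption when they read holes in fluorescent gelatin as digestion. Some tumour cells rip the gelatin, probably by tugging harder, and so seem more digestive than they are. In both cases, the experiment moves a layer that everyone believes is still there.

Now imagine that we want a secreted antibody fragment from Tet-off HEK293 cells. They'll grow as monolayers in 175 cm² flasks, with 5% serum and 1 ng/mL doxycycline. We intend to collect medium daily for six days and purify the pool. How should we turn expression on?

We too are trusting a fragile covering, and such coverings can yield to liquid or to force. Our monolayer matches the carbon and the gelatin, and a wash would supply both wetting and drag. Lost cells would mean less protein, which we might put down to a poor construct.

In related Tet-off 293T producers at this dose, medium changes suffice for induction, while washing tends to make total yield lower and less consistent, probably by disturbing the sheet. For our line, that's a suspicion to test. Start with no rinse: drain gently, slowly add about 35 mL of warm, drug-free complete medium, and change it daily. Run replicate washed flasks alongside, photograph marked areas before and after, and sum the protein across all six days. If the unwashed flasks induce and yield at least as much, leave the wash out.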